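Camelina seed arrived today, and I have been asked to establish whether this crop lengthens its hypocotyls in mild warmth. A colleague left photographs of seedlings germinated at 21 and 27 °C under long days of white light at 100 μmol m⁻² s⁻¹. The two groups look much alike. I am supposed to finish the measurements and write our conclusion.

I cannot call camelina unresponsive yet. Columbia Arabidopsis also barely responds when warmed from germination in bright, long days, yet responds strongly under other combinations of light, schedule and day length. I will try three: long days at about 10 from germination, long days at 100 with four days at 21 °C before four at 27 °C, and 8-hour days at 150 for a week. Each gets same-age cool controls, against which I will calculate the percent gain in mean length. These Arabidopsis settings may not suit camelina, so my pilot must decide.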